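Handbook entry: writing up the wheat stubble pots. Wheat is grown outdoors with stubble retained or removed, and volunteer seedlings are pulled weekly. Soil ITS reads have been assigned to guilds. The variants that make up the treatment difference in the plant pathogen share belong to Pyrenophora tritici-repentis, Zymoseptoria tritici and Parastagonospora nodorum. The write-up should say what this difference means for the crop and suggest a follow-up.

1. Note whose pathogens responded. A guild total can mislead when its change comes from a parasite of an overlooked plant, such as moss. These three species all cause wheat diseases, so that explanation does not apply.
2. Fit the usual treatment model to the whole guild. Dropping these species would discard the relevant signal.
3. Report the effect and its confidence interval as a change in the relative abundance of wheat pathogens, because reads measure shares.
4. Propose testing carryover on stubble, since all three survive on wheat residues.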